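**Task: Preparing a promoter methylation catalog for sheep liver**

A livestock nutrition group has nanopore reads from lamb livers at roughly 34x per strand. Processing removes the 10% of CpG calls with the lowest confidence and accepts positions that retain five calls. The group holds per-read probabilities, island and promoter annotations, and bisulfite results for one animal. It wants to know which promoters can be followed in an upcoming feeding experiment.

**What can go wrong**

Estimating usable positions from average depth assumes that calls are discarded at random. In practice, the same positions can fail read after read, especially in GC-rich sequence, so deeper sequencing may help little. Until you have counts, allow for about 10% of island sites disappearing on top of ordinary coverage gaps. This is a tentative figure for human DNA and one caller version, and it needs remeasuring in sheep.

**Procedure**

1. Apply a single confidence threshold across the genome. Record each position's total calls, N, and passing calls, V. Pool or separate strands exactly as the feeding experiment will.
2. Group positions into islands, GC-content bins, and CpG-rich and CpG-poor promoters. Divide the promoters at an observed-to-expected CpG ratio of 0.6.
3. Within each group, count positions with N ≥ 5 and V < 5, and divide by all positions in that group. This is the essential step, since a genome-wide figure can conceal heavy promoter losses. Tally N < 5 separately.
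4. Estimate power from the actual distribution of V in the promoters of interest. Rely on random thinning only if failures per site look binomial.
5. Flag accepted positions where (N − V)/N exceeds the overall discard fraction, here 0.10. Many cross that line by chance, but the group can be less accurate, so run the analysis with and without them.
6. Examine lost, flagged and unflagged positions separately in the animal with bisulfite results. Restricting the comparison to positions both methods report would hide the loss. Unmethylated positions appear more vulnerable, so promoter averages may read high.
7. If important promoters are depleted, test a looser threshold or a different caller, and check the recovered positions. Good results from another caller do not establish that switching off your own filter is safe.

Repeat the counts whenever the model, chemistry or strand handling changes.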